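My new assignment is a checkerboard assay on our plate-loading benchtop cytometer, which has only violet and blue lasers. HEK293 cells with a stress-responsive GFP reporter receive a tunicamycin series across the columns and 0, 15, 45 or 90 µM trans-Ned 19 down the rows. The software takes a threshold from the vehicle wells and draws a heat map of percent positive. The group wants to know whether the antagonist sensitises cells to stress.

Having no UV laser doesn't guarantee that trans-Ned 19 stays out of the GFP detector. With one plate-wide threshold, its fluorescence could paint a repeatable gradient down the rows that looks just like sensitisation. I need a companion plate of GFP-negative HEK293 cells, dosed, washed and read the same way. I'll override the automatic threshold and score each reporter well against the 99.5th percentile of its identically treated negative well. This concern rests on one lab's observations, so I'll also overlay those negatives to see whether they move on our machine.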